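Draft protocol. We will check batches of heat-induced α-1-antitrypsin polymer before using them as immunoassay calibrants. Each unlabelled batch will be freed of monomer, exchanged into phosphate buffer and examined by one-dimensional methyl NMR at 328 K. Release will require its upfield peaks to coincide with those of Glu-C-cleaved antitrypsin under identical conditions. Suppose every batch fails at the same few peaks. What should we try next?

Comments. This test defines a good product by a standard made through another process. Any peculiarity of that process becomes part of the specification, so sound batches can fail repeatedly and in identical ways.

The peculiarity here is cleavage at P5–P4. Glu-C leaves the strand in sheet A four residues too short, which displaces methyl signals near the sheet's base by up to about 0.3 ppm. Properly formed polymer will therefore miss the specification, and you could discard good calibrant or spend weeks adjusting the heating.

Replace the standard with antitrypsin cut at P1–P1′ by chymotrypsin, whose spectrum matches heat-induced polymer almost perfectly. The large loss to covalent complex is worth bearing.

1. Pilot the digest, then mix bovine chymotrypsin and antitrypsin at about 1:1.5 by moles and incubate overnight at 37 °C.
2. Stop it with an inhibitor cocktail covering serine proteases.
3. Run anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient. Pool cleaved fractions that show neither complex nor intact monomer on SDS-PAGE.
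4. Record the new standard in the polymer's buffer at 328 K, and reassess the rejected batches, watching valines 145, 173, 311 and 321.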